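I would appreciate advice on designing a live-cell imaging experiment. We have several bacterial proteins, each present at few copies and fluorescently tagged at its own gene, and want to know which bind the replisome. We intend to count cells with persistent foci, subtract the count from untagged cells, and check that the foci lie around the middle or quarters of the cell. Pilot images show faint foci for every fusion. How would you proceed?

Change the baseline first. Unattached fluorophore does not always blur away: it can give persistent foci in around 30% of cells when untagged cells give under 1%. All your candidates could pass without binding anything. Published experience is inconsistent, so test this on your microscope.

1. For every promoter, remove the target's coding sequence and retain the fluorophore with its transcription and translation signals. Compare growth and brightness with the fusion.
2. Score stable and transient foci separately. Require each fusion's stable fraction to exceed its own control across independent experiments, distrusting gaps of a few points.
3. Require it also to exceed that of non-replicating cells, such as washed, non-growing stationary-phase cells in salts. Be cautious with temperature-sensitive mutants, since heat itself can reduce foci.
4. Establish your detection limit using replisome subunits of known copy number, and quote it with any negative result.
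5. Divide the combined length of your position windows by nucleoid length. That is the share of foci expected there by chance, and it may be most of them.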